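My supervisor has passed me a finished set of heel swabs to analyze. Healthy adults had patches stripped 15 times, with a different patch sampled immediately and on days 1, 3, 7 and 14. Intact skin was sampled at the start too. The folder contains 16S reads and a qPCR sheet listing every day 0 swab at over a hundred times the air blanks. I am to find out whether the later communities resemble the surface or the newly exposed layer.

I will use each person's freshly stripped swab as their deep baseline. That choice goes wrong when stripping leaves no detectable bacterial DNA, as about 15 strips can on upper buttock, where I would need a separate 10-strip reference. These heel swabs are far above the blanks, so that problem is absent. Depth limits are inconsistent across labs, and anyone reusing these notes should check their own loads. I can go ahead and calculate weighted UniFrac from each follow-up to that person's intact and freshly stripped samples, reporting both trajectories.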